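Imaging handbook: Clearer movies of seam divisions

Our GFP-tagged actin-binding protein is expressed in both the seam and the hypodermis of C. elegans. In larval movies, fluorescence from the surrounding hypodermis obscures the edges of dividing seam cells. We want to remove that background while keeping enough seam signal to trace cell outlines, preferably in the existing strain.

1. Express an intron-spaced GFP hairpin from dpy-7syn1 in your current strain. Despite systemic RNAi, the hypodermis can darken while the seam stays bright, so a transport mutant may be unnecessary.
2. Avoid native dpy-7, because it is weakly active in dividing seam cells.
3. Compare both tissues with non-carrier siblings at fixed, unsaturated exposures. Evidence for sparing is thin and other labs' results are mixed, so verify it at your filming stage.
4. Check that carriers develop normally, because silencing the tag also depletes the tagged protein.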